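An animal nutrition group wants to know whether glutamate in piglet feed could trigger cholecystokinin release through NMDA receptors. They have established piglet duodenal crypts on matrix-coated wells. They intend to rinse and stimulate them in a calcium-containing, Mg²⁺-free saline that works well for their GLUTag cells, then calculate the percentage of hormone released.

These are adherent primary crypts facing a buffer without magnesium.

1. Why does that matter? They may detach rapidly despite the calcium, reducing signal or inflating percentage release. GLUTag tolerance offers no reassurance.
2. What should the group use? They should wash with 1.2 mM Mg²⁺ and keep it during stimulation unless a pilot supports less.
3. How can they check, given that the evidence is anecdotal? They should rehearse the assay at 1.2, 0.6, 0.3 and 0.1 mM, count crypts before and afterwards, and choose the lowest level preserving attachment, viability and secretion.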